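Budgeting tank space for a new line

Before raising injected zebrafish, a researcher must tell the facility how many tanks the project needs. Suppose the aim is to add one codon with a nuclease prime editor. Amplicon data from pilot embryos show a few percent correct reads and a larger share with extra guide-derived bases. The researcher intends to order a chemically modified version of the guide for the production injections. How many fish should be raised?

Base the request on the measured yield, which is exact reads divided by all reads. It is tempting to assume that an abasic spacer, by blocking copying into the scaffold, will turn the faulty insertions into correct ones. The spacer helps in cultured human cells, but in embryos those products decline without a detectable rise in exact alleles. Exact reads then make up more of the edited reads, yet there is no reason to expect more founders. A budget that adds scaffold-containing reads to exact ones risks leaving you short of fish.

If the guide is a springRNA, the useful change is to a pegRNA, with about 13 nt of homology template between scaffold and insert template. Expect severalfold more exact insertions. Because few loci have been examined, sequence about ten embryos individually before revising the budget.

Embryo yield is only a guide to transmission. Estimate the founder fraction, f, by sequencing offspring of the first adults. For a 95% chance of at least one founder, screen ln(0.05)/ln(1 − f) adults, rounded up.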